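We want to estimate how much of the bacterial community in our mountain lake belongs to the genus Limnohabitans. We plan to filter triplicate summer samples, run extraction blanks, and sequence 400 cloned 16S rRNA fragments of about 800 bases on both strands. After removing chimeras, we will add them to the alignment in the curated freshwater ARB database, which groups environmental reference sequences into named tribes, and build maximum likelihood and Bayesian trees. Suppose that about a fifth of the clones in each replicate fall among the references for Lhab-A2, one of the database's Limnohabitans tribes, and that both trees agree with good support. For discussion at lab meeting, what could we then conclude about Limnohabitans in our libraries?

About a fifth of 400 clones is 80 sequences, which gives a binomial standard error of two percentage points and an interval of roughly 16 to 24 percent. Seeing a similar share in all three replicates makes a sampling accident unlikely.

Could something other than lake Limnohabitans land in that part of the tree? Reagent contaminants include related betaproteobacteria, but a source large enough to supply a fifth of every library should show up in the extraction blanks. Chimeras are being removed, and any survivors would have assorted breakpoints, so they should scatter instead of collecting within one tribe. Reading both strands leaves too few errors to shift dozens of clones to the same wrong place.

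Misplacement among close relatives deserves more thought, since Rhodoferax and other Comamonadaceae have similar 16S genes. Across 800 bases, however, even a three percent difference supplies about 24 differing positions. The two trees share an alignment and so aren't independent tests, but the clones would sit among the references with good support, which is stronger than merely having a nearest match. But what are those references themselves? They are environmental sequences named by their position in that same alignment. If only a couple of dozen bases separate genera, a few misaligned columns could group unrelated references, and my clones would join them with excellent support. Since the whole fifth hangs on one label, I need an independent anchor for it.

I couldn't tell from the set-up whether this particular tribe is affected. It has been found experimentally that Lhab-A2 tends to split on realignment into a Limnohabitans lineage and one related to Polaromonas. Support for this is thin, but either could inhabit a mountain lake, so it needs checking.

Tell the lab meeting that roughly 20 percent of the clones are Comamonadaceae labelled Lhab-A2, with the genus unresolved. I am sure of that much. Then realign the references and clones from scratch, adding cultured Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, and see which branch your clones join. Name the genus only where placement holds with both full-length and trimmed references.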